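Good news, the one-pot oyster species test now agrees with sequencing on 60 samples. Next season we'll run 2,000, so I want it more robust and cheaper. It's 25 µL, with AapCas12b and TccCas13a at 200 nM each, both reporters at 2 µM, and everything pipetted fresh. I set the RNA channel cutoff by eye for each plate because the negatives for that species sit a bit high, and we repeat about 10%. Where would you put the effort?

I'd fix the RNA background first, since it prevents a fixed cutoff and may explain many of your repeats. Suspect AapCas12b, which can cut RNA reporters once the other species activates it. This doesn't happen in every setup, so check yours.

1. Incubate reporter alone, complete mix without guides, complete mix with water, and clean DNA from the Cas12b species with and without Cas13a. A rise that needs that DNA and persists without Cas13a points to Cas12b. In that case, try poly(U), which it tends to spare, with HheCas13a, verifying its one-pot signal before switching. A high, flat start suggests degraded or poorly quenched reporter, so replace it. A rise without guides suggests RNase, so omit each enzyme in turn and try a thermostable RNase inhibitor. A guide-dependent rise in water suggests carryover or primer-derived activation, so try fresh stocks, then another guide. Other signal seen only with oyster extract points to extract RNases or cross-reactivity, which omitting both guides will distinguish.

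2. Titrate reporters to 1, 0.5 and 0.25 µM, then enzymes with their guides to 100 and 50 nM. Less reporter should cut both cost and baseline. Stay one step above where weak samples suffer.

3. Try 10 to 12.5 µL with a good seal, scaling the extract too.

4. Freeze single-plate aliquots at −80 °C, checking them against fresh mix after a month. If activity drops, add the enzymes on the day.

5. Fix a cutoff on baseline-subtracted signal, normalised to plate controls including each species alone, with a narrow retest zone.

Then rerun your 60 sequenced samples blind with the final recipe before ordering the season's reagents in single lots.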